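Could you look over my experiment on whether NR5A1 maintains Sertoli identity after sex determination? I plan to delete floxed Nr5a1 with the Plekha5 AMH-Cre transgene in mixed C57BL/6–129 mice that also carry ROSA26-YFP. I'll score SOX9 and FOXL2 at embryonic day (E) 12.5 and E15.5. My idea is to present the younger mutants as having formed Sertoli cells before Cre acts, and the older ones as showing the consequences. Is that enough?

Cre can act well before its target's protein disappears. With your combination, essentially all Sertoli cells express YFP by E12.5, unexpectedly early, yet NR5A1 is present then and gone at E13.5. Because findings vary among labs, immunostain your own Cre-positive, Nr5a1 wild-type reporter testes at E12.5 and E14.5, and compare the proportions of Sertoli cells labeled. Even partial E12.5 labeling rules out "before Cre acts"; if you then need the onset, try sampling earlier. Build your maintenance argument on protein loss, timed by co-staining NR5A1 and YFP at E12.5 and E13.5 beside Cre-positive controls.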